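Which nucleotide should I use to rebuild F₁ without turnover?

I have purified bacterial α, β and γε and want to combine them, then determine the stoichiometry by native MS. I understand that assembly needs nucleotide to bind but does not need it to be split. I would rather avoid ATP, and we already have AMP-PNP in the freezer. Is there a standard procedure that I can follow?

Try ADP or ATPγS first, and test each candidate separately. An assembly that needs no hydrolysis can still discriminate among analogues. With AMP-PNP, the early steps may look healthy while the largest product is α₂β₂γε, nearly 30% lighter than the whole complex. Incorporation of the third αβ pair seems to be the demanding step.

The essential move is to run ATP, ADP, ATPγS, AMP-PNP and a nucleotide-free blank together. For each, combine α, β and γε in a 3:3:1 ratio with 2 mM MgCl₂ and, except in the blank, 2 mM nucleotide. Leave them at 4 °C for an hour.

While you wait, work out M(γε) + n[M(α) + M(β)] for n = 1, 2 and 3, counting any tags. The rungs will be roughly 110 kDa apart. For LILBID, divide each by charges one through five. List the same species minus ε, since it detaches easily.

Your ammonium acetate buffer must also contain the nucleotide and magnesium. Resist diluting them for prettier peaks, because the complexes will fall apart, and keep desorption soft.

Read the ATP spectrum first. If it lacks n = 3, fix the preparation or settings before interpreting anything else. Otherwise, leave the settings alone and record the highest rung for every other tube. Plentiful αβ does not count as success.

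Where something is missing, run size-exclusion chromatography, which can preserve weak dimers that almost disappear in the spectrometer. Binding of added δ is another useful test, as it seems restricted to finished rings.

Finally, assay ATPase activity beside enzyme assembled in cells. Even with correct stoichiometry, you may get around 1% of its activity or less, though partial assembly makes the figure approximate.

Experience across labs is mixed, and spectra alone cannot say whether AMP-PNP prevents closure or makes rings fragile. Your own comparison will show whether the tube in your freezer is usable.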